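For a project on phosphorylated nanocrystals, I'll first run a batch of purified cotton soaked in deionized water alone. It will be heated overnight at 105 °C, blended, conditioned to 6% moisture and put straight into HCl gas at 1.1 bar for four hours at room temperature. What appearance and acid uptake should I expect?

Oven-dried fibers might lack water for hydrolysis, but your 6% is enough.

Going from a short bake straight into a reactive gas does raise the question of what else rides along, since dry solids can still hold undecomposed reagents. Cotton treated with urea and phosphate blackens at once and for good in HCl gas if undercured, probably through urea residues. That is why it needs two to three days at 105 °C, until its mass nearly stops falling.

Your soak contains only water, however, so there is nothing to decompose, and clean cellulose tolerates the gas at room temperature. Expect hydrolyzed cotton with little change in color, retaining about 0.07–0.08 g HCl per gram. Keep the overnight drying, run the four hours, then flush and wash as usual.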